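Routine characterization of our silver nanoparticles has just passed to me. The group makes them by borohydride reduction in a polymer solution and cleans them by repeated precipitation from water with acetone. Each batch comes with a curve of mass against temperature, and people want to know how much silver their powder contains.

I should report those final masses only as upper limits. Acetone can precipitate borate from the spent reductant again at each wash, and that salt remains after the polymer burns off.

For each batch, I will dissolve a known mass in nitric acid, measure its silver by atomic absorption, and divide the silver mass by the sample mass. That is the fraction people should dose from. If it falls below the residue, I will test for boron and sodium. Evidence on typical salt levels is sparse, so I cannot apply a blanket correction.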